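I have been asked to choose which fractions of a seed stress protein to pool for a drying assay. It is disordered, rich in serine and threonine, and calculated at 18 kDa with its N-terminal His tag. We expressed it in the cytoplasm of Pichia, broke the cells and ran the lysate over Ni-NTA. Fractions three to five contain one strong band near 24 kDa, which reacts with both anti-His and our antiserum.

A band's position reflects both the polypeptide and anything attached to it. When yeast secretes a disordered protein rich in serine and threonine, proteases can shorten it while O-linked mannose slows the pieces so much that they run above the intact mass. Such a piece can even reach the nickel eluate without its tag, probably through native histidine clusters. For a secreted preparation, I would want Edman sequencing and a glycan stain before trusting the band.

Ours was made in the cytoplasm, however. It never entered the secretory pathway, so those sugars cannot be hiding a large deletion. Disordered proteins often bind SDS poorly and run somewhat slowly, which is enough to explain 24 kDa against 18. The band itself also reacts with anti-His, so the tag accounts for its capture.

I will read the gel in the ordinary way and take this as our protein. I will pool fractions three to five, dialyze out the imidazole and measure the concentration. The record will give the apparent mass and both antibody reactions.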